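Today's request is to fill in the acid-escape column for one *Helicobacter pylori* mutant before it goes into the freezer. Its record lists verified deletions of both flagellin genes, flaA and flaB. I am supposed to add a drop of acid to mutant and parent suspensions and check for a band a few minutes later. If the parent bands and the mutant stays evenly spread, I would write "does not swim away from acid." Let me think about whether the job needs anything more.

When does an absent band give the wrong answer? It does so with swimming cells that have lost a chemoreceptor. An *H. pylori* mutant without TlpB fails to band and still gets away from an acid source in seconds, and receptors with overlapping roles can conceal one another's loss. In those cases the cell retains a way to escape that the late observation misses.

This mutant has neither flagellin, so it builds no flagellar filaments and cannot swim. Whatever its receptors detect, there is nothing to propel it. It makes no difference whether banding depends on buffer capacity, adaptation or the shape of the gradient, because swimming away is impossible at one second and at five minutes alike. The sentence I have been asked to write is also only about movement, and it assigns no receptor.

The ordinary test will do. I'll add the acid to both suspensions, expect a band in the parent alone, and record the mutant as "does not swim away from acid; nonmotile" before freezing it.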